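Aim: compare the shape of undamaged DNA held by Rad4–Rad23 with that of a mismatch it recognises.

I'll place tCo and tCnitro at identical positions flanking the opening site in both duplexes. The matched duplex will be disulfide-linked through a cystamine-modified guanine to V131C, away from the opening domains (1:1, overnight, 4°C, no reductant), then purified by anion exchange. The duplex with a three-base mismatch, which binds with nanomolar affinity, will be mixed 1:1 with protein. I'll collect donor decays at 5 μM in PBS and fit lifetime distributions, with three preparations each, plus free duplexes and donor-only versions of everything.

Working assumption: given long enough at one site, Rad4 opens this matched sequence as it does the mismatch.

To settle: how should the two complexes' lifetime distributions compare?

Expectation: the two distributions should be closely similar, both shifted from the short lifetime of free B-DNA towards longer lifetimes (lower FRET).

Reasons: tethering prevents Rad4 from leaving, giving it time to open the matched site. Identically placed probes then report the same unwound geometry. At 5 μM, nanomolar affinity keeps most mismatch bound, while anion exchange removes unlinked matched DNA.

Could the tether impose a different shape? It would have to pull on the opening site or misposition the protein, but it is a flexible link away from the opening domains, so this is unlikely. Peak positions should agree, with small amplitude differences from residual free DNA.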